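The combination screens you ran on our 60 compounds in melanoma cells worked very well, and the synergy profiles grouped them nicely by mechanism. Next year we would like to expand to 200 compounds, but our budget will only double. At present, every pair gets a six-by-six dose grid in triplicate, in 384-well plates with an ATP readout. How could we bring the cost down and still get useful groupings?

I'd test all 200 compounds against a fixed panel of about 30 anchor compounds, using a smaller grid in duplicate. Grouping depends on comparing synergy profiles across informative partners, so you don't need every pair.

Your current 1,770 pairs at 108 wells each take about 191,000 wells, so doubling gives you roughly 382,000. All 19,900 pairs in that format would need over two million. With 30 anchors drawn from the 200, you have 5,535 pairs, and a four-by-four grid in duplicate takes about 177,000 wells. That leaves room for controls, compound purchases and follow-up.

Choose anchors that cover each existing mechanism group, favoring those with strong, reproducible and distinct profiles, and reserve five to ten places for mechanisms new to the collection. Run single-agent curves first so that the four doses span roughly 10 to 60% inhibition, since doses that kill everything hide synergy. Keep single-agent and vehicle wells on every plate.

Before committing, we can test the design on your existing data at no bench cost. We would choose anchors using 40 compounds, treat the other 20 as newcomers, and see whether they still join the right groups with fewer doses and replicates. If the groups blur, restoring anchors, doses and replicates in turn will show which matters. After the main screen, I'd spend about 50,000 wells on extra partners for ambiguous compounds and full grids for the best synergies.

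If finding individual synergistic pairs matters as much as grouping, a five-dose fixed-ratio series in duplicate covers every pair in about 199,000 wells, though it misses synergy confined to other ratios. Moving to 1536-well plates can cut reagent costs further, but is only worthwhile with suitable dispensing and a pilot. Either way, keep the ATP readout and exposure time the same, so that the new profiles remain comparable with your first 60.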